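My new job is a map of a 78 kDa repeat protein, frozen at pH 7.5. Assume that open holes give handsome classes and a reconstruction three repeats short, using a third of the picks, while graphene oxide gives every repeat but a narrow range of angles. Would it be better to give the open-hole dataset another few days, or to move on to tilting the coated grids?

I notice that the verdict on this dataset would rest on a selected part of it. Sorting by similarity rewards whatever is plentiful, since rare forms seldom gather enough members to look convincing. Here the plentiful form is short, and any full-length molecules could be scattered through the other two thirds, looking like junk. I'd be counting them as zero without having looked, and losing their orientations too.

I'll spend the few days. A truncated map can sit on top of an intact minority that supplies the angles missing on graphene oxide, although with evidence from a single protein I can't count on it. Starting from all picks, I'll set aside the large short classes and divide what's left into more 2D classes, repeating until nothing new and complete turns up. That selection appears more reliable than 3D classification. Classes with secondary structure and all the repeats get merged with the supported particles if they add angles, and I'll tighten the selection if the last repeats fade. Should the search fail, I'll test 30–35° tilts, which sacrifice signal and help unevenly, and look for sharp new views before booking more time.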